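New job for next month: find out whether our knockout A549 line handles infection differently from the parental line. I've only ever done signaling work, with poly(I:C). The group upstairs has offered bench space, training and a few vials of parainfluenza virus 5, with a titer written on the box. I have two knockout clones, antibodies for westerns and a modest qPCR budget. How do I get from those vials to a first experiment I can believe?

Start by making and titering your own stock, then run one small growth curve. Take the training, confirm biosafety approval (usually BSL-2), and ask for the strain and passage history. Test your lines for mycoplasma and confirm both knockouts.

Infect Vero cells at an MOI near 0.01, harvest at about three to five days, clarify, and freeze single-use aliquots at minus 80. Titer a thawed aliquot by plaque or immunofocus assay. Staining is safer because PIV5 can cause little visible damage.

Pilot on parental cells, then compare them with both clones at MOI 3 for single-cycle growth (8 and 24 hours) and MOI 0.01 for spread (24, 48 and 72 hours). Count each line on the day, adsorb for an hour, wash, and collect a starting sample. Include mocks and repeat on three separate days.

Make supernatant titer your main readout, with westerns for viral NP and IFIT1. Freeze RNA and spend qPCR money on the most informative time point.

PIV5's V protein degrades STAT1 and inhibits MDA5, so an interferon pathway knockout may show little effect. Keep poly(I:C) as your positive control for signaling. Believe a difference when both clones agree, and confirm it by restoring the gene.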